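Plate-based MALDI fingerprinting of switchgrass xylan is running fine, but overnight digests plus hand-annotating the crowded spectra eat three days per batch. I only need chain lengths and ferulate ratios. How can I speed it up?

I'd shorten the digest and replace hand annotation with a targeted mass list, which should bring a batch down to about a day.

1. Run one time course at 1, 2 and 4 hours against your overnight digest, using your usual enzyme dose and three to five times that. Include your most resistant sample, and take the shortest condition that reproduces both readouts, since extra enzyme can shorten the products.
2. Digest finely milled material in sealed 96-well plates on a heated shaker, then spot in triplicate with a multichannel pipette.
3. Calculate sodium adduct masses across your chain lengths, allowing zero to two ferulates and the acetylation you normally see. About 1 mM sodium chloride in the matrix reduces crowding from potassium adducts.
4. Automate baseline subtraction, peak picking and matching in R with MALDIquant, starting at a signal-to-noise threshold of 5 and a 0.05 Da tolerance after internal calibration.
5. Export intensity by chain length and the feruloylated fraction of total assigned signal. Validate against a batch you've already annotated, then inspect only outliers.

If 42 Da acetyl ladders cause the crowding, try adding an acetylxylan esterase that spares ferulate. Collapsing them also removes M+2 isotopes that overlap feruloylated peaks and inflate your ratios. Chain lengths may shift, so treat all batches alike.

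Glucuronic acid and ferulate additions differ by just 0.015 Da, so check once that your ferulate targets disappear after mild alkali.

If bulk ferulate is enough, alkaline hydrolysis with HPLC is more quantitative. If short digests change the profile, keep the overnight step and stagger batches.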